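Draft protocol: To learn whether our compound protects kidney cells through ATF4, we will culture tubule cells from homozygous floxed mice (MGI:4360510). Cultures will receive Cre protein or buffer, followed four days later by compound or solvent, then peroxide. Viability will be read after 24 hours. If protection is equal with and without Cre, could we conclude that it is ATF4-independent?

Comments: Every reference culture is already modified. A baseline that mimics the treatment conceals it, much as a DMSO and polyethylene glycol vehicle can ease a mouse's infection and mask a drug's benefit. Here the insertion may pre-empt Cre, so equal protection couldn't reveal what functioning ATF4 would add.

MGI:4360510 acts as a null without Cre because its cassette disrupts the first splice donor. Kidney is untested, but probably affected.

1. Sequence across both insertions.
2. Blot thapsigargin-treated cells from Cre-negative homozygotes and wild-type littermates, confirming stress with an ATF4-independent marker.
3. If only wild types induce ATF4, omit Cre and compare protection between these two genotypes.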